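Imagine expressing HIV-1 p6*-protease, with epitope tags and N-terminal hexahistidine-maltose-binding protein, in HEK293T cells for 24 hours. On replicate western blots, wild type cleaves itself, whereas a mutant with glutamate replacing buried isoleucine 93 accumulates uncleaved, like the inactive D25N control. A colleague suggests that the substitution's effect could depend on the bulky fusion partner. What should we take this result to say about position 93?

The obvious reading is that glutamate at position 93 prevents the precursor from forming an active protease. Self-cleavage requires the protease domain to fold and dimerise, since each subunit supplies one catalytic aspartate. Isoleucine 93 packs into a hydrophobic region just before the C-terminal strand that forms part of the dimer interface. Putting a charged side chain there would typically cost several kilocalories per mole, as a rough estimate, which is a lot for a precursor that already dimerises weakly.

Could the fusion partner undo that reading? Maltose-binding protein is about 40 kDa, roughly four times the size of the protease, and flanking sequences can influence autoprocessing. For it to mislead us, however, the protease would have to tolerate a buried glutamate on its own and fail only when the partner was attached. Our wild type carries the same partner and tags and cleaves itself, so the construct permits folding, dimerisation and access to the cleavage site. The flexible p6* region also separates the partner from the protease, and maltose-binding protein tends, if anything, to help its passengers stay soluble. Context might tip the outcome for a mild surface substitution with a partial effect, but we have a drastic change in the core that resembles a catalytically dead control.

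The mutant precursor also accumulates, so we cannot attribute the missing products to a failure of expression, and the accumulation of D25N tells us that wild-type processing comes from the viral protease itself.

The straightforward reading therefore holds, and we do not need another fusion partner to accept it. Position 93 does not tolerate glutamate, which reduces autoprocessing to below what our blots detect, most probably by disrupting folding or dimerisation. This points to a structural role for the residue, one that another hydrophobic side chain, such as leucine, may well fill.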